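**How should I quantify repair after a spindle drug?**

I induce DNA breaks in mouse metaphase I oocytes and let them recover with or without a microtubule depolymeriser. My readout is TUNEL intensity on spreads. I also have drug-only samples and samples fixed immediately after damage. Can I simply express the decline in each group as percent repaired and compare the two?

**Best answer**

TUNEL reports only the DNA ends that its enzyme manages to label, so signal can disappear while breaks remain. Damaged bivalents recovering in nocodazole become disorganised and can read lower than normally repairing controls. Your percentage could therefore rank the impaired group first.

Neither of your controls excludes this. The structural change needs damage plus spindle loss, and labelling still works just after damage.

Start with the recovered samples, scoring the proportion of cruciform bivalents and, if stained, normal SMC3 and SMC4 axes. Where structure is disrupted, describe a lower signal as probable under-detection. With TUNEL alone, you cannot conclude that repair is either enhanced or impaired.

Next, run comets on undamaged, freshly damaged and recovered oocytes from both arms, since lysis bypasses enzyme access. Use alkaline conditions, adding neutral ones for double-strand claims. Compute the remaining fraction, (recovered − undamaged)/(freshly damaged − undamaged), separately by assay and replicate. Any claim of better repair needs comet support.

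The access explanation is inferred, and the evidence concerns nocodazole, so use these checks to test whether another drug behaves likewise.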